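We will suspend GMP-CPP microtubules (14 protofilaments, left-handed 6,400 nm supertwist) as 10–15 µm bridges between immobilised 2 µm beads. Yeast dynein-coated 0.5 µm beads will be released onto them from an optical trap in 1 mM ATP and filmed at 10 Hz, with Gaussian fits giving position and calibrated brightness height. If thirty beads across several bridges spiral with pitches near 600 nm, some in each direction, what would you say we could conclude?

You could conclude that dynein-driven beads move across protofilaments as they advance, and can do so with either handedness.

The main alternative is that the beads simply follow the lattice's twist, but that would give only left-handed spirals with a pitch near 6,400 nm. Yours would be about ten times tighter, with some turning the opposite way. The supertwist contributes only about a tenth of a turn per 600 nm, so it slightly shifts the pitches without explaining them. With 14 protofilaments, the motion corresponds to roughly one net sideways shift per 43 nm travelled.

The measurement is well suited to showing this. The bead's centre circles at a radius of roughly 0.3 µm, and at speeds of around 50–100 nm/s, each turn spans about 60–120 frames. Calibrated brightness distinguishes passage above the microtubule from passage below, which establishes handedness, and using several bridges makes one unusual lattice an implausible cause.

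Thirty beads are enough to establish that both directions occur in cargo carried by these motors.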